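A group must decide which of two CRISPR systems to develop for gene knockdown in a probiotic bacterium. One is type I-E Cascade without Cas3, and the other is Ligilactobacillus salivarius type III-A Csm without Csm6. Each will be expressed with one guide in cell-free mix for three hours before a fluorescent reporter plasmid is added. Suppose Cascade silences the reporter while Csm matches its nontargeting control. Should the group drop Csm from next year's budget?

**1. Would identical timing make this a sound basis for the budget?**

It would not. Pre-expression can strengthen repression by Cascade, yet can abolish it for this kind of Csm complex. The ranking might therefore reflect the schedule. The Csm effect has no established cause and is known from just one working guide in one extract, so the group should test its own mix.

**2. How should Csm be reassessed?**

The group should supply effector, polymerase and reporter plasmids simultaneously. It should test several guides, including some against early transcript sites lacking an anti-tag, meaning a flank complementary to the crRNA tag. After 16 hours at 29°C, it should subtract a mix-only blank from every endpoint and normalize to a nontargeting guide.

**3. What would justify dropping Csm as inactive?**

The best candidate would first have to fail against a nontargeting guide under both schedules, in triplicate with one lot of mix and healthy raw control signals. Further guides and a direct RNA cleavage assay would also have to fail. Until then, the group should keep Csm under consideration.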